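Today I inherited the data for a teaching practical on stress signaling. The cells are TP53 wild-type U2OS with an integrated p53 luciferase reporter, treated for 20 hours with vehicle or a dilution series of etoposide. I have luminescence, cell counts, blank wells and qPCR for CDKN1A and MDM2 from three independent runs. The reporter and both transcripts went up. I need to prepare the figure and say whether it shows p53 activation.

Before I treat the qPCR as confirmation, I should ask whether something besides p53 could raise both readouts. That can happen with intercalators that loosen nucleosomes. Doxorubicin can turn on an integrated reporter without p53, and at least one intercalator also raises the endogenous targets that way. With such a drug I would need matched p53-deficient cells and a control that breaks DNA while leaving histones in place.

These cells received etoposide, which is itself that kind of control. It produces breaks through topoisomerase II and leaves nucleosomes intact, and its activation of p53 is well established. The ordinary reading applies, and I don't need to build a knockout line for this figure.

First, I'll subtract the blanks, confirm that the vehicle wells sit above background, and divide each reading by its cell count. This correction matters most here, because etoposide slows proliferation and raw light would understate the response per cell.

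Next, I'll calculate treated divided by vehicle and treated minus vehicle at every dose within each run. I'll flag doses with heavy cell loss.

For qPCR, I'll check that the reference gene is stable and subtract its Ct from each target Ct. Subtracting the vehicle ΔCt from the treated ΔCt gives ΔΔCt, and fold change is 2^(−ΔΔCt), provided amplification is close to doubling each cycle.

Then I'll plot the reporter and transcripts against dose, using the independent runs as replicates. Reports on the intercalator effect are mixed and cover few lines, so the distinction between drug classes may not hold everywhere. I'll add a note asking anyone who adapts the practical to another drug or line to check it with knockout or dominant-negative p53.

For the present data, my caption will say that etoposide activated p53-driven transcription, as shown by the reporter and supported by two endogenous targets.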